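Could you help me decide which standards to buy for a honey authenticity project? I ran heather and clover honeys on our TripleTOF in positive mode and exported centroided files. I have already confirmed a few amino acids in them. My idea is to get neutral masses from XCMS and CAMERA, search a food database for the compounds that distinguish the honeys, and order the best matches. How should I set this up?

Before ordering anything, pick peaks with centWave's `prefilter = c(0, 0)`. On centroided TripleTOF files, the default `c(3, 100)` can remove most adducts and fragments while sparing protonated ions. Your table looks healthy, but CAMERA cannot calculate masses from lone ions, so markers never reach your search. Group with `groupFWHM`, and loosen or skip `groupCorr` if it splits true pairs. Find your amino acids' companion ions in the raw spectra, and accept only settings that keep them. Evidence across instruments is thin, so compare their recovered masses with the prefilter on and off.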